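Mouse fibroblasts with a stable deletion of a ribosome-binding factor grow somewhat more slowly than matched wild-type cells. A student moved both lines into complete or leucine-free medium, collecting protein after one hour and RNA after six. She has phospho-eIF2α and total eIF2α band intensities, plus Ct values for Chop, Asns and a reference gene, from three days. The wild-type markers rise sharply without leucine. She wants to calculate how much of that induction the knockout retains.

Any calculation from these markers assumes that the response is large enough to register. That assumption can fail during mild, chronic activation of the integrated stress response, when adaptation may flatten the markers and a normalized ATF4 translation reporter is needed. Here, leucine was removed entirely for a few hours, and the wild-type markers rose sharply. The stress is strong and acute, so the standard calculation applies.

First, consider the blot. Within the linear range, a background-subtracted phospho band equals a × L × f, where L is the eIF2α loaded, f is the phosphorylated fraction and a is a detection constant. The total band equals b × L. Their ratio is therefore:

P = (a/b) × f.

Second, divide starved by fed samples from the same line and blot. The constants cancel:

F = P(starved) / P(fed).

This cancellation depends on linear detection, so checking for saturation with a lysate dilution series is the most important precaution.

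Third, consider the qPCR. If product doubles each cycle, starting abundance is proportional to 2^(−Ct). Taking ΔCt = Ct(target) − Ct(reference) removes differences in input, provided that starvation leaves the reference stable. Transcript induction is then:

F = 2^[ΔCt(fed) − ΔCt(starved)].

Fourth, compare genotypes for each marker within each day:

D = log2 F(knockout) − log2 F(wild type).

Finally, average D across days and calculate its confidence interval, using days as replicates. Raising 2 to the mean and to each limit gives the knockout's fold induction relative to wild type. A value of 1 means equal fold induction, and 0.5 means half the fold induction. Show the fed and starved values as well, since a different baseline also changes F.

The student can answer her question with the blots and Ct values she already has.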